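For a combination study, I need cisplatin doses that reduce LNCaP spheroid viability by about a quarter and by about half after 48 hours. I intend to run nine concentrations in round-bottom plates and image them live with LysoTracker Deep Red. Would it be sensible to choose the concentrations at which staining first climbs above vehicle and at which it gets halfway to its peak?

Choose your doses from the fall in total Deep Red fluorescence, after confirming it against ATP. Despite the familiar link between LysoTrackers and apoptosis, total signal in LNCaP spheroids declines with cisplatin dose at 48 hours. Expect its EC50 to lie within twofold of the ATP value.

Treat your first plate, stain at 20 nM for about 8 hours, sum each spheroid's background-subtracted fluorescence, and then read ATP from the same wells. If the curves diverge, rely on ATP. If they match, take the concentrations that leave 75% and 50% of vehicle signal.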